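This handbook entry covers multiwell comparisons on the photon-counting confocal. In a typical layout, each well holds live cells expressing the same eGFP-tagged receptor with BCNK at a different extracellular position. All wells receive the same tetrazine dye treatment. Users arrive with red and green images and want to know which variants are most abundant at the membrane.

1. Measure every variant's labeled fraction against its eGFP, because weak staining can mean poor reaction. Solution kinetics overpredicts cellular labeling, which slows sharply after a 1-2 minute burst. Even exposed positions reach only around 20% with 1.6 µM dye for five minutes on ice.
2. Stay near those conditions. Longer, warmer or stronger treatments repay progressively less, and higher doses can damage cells.
3. Determine both brightnesses, B = count rate / particle number, by solution fluorescence correlation spectroscopy at your acquisition settings, since raw colors are not comparable. Pre-react the dye for 30 minutes with 500-fold excess BCNK to relieve quenching.
4. Record 15-40 cells per variant below detector saturation. Share one membrane mask between channels so that both sample the same receptors.
5. Convert using N = mean counts / (dwell time × B). Divide N(eGFP) by 0.8 because some molecules are dark. Rank abundance by that number, and report N(dye)/N(eGFP) as efficiency.
6. Compare your efficiencies with the 20% guide before relying on it, as laboratories disagree about this shortfall.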